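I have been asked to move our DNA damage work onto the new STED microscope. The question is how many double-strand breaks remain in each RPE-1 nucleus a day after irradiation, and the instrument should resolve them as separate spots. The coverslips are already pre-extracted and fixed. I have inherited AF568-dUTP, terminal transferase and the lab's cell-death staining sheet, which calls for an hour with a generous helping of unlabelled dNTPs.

Sharper optics won't help me find an end that carries no dye. The enzyme seems to add natural nucleotides much faster than bulky fluorescent ones, so that sheet could leave whole tails dark and my counts low. I'll put the dye in excess, 50 µM against 10 µM total dNTPs, and incubate for 12 hours at 37 °C in a dark, humid box. Support for these settings is only qualitative, so I'll vary time and dNTPs on equally irradiated coverslips, looking for background-subtracted counts that plateau while enzyme-free controls stay low.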